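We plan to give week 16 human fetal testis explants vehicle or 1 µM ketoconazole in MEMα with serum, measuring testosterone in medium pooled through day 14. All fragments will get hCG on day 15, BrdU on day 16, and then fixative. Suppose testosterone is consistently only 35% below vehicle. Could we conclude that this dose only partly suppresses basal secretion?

Modest inhibition in a protocol containing a stimulant raises the possibility that one has offset the other. Indeed, hCG can mask ketoconazole's effect, probably by driving an incompletely blocked pathway. Labs disagree on this, so cultures containing both need checking with and without hCG.

However, the hormone has to be there while the measured testosterone is being made. Yours arrives after the last collection and cannot affect those pools.

So yes, take the result at face value. That size of reduction is ordinary for second-trimester tissue. Express each treated value relative to its own fetus's vehicle mean, run a paired test across fetuses, and report partial suppression.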